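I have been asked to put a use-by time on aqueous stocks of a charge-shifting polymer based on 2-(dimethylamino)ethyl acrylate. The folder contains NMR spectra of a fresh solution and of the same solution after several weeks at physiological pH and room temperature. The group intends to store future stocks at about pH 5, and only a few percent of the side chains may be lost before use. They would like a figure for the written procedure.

What catches my eye is that the allowance is only a few percent, while the spectra are weeks apart. These polymers hydrolyse fastest during roughly the first day, so an average over weeks hides the period that matters most to me.

The spectra are also at the wrong pH, and that could be the larger error. Dividing by ten per pH unit would give a 250-fold slowdown from 7.4 to 5, whereas I should expect about sevenfold early and twentyfold late. Neighbouring amines may be responsible, though that is unproven.

I therefore need NMR data in the storage buffer itself: immediately, several times that day, then daily for at least a week, with pH checks. Plotting −ln(1 − x) for released fraction x will give an early slope k1, a late slope k2 and a breakpoint t1. For permitted loss L, my budget B is −ln(1 − L), less any starting hydrolysis on the same scale. The limit is B/k1 if the budget runs out before t1, and t1 + (B − k1·t1)/k2 otherwise. I will use upper confidence bounds on both rates, and warn the group to expect days.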